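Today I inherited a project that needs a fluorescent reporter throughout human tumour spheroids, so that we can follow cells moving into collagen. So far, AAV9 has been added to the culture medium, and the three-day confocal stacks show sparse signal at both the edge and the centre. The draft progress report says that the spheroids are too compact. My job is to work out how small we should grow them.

A quick size recommendation would blame packing for something it cannot fully explain. The outer cells are bathed in vector and are mostly dark too. AAV9 earned its reputation in animals and often disappoints in a dish, so I could shrink the model and still have little signal.

I'll settle the capsid first. AAV6 belongs at the top of my panel, since it works well in cultured human kidney cells and shows promise in spheroids. That evidence is sparse, and rankings change between tissues, so our line needs its own screen.

I'll dissociate a few siblings for a cell count, then give intact spheroids AAV6, AAV2 or AAV9 carrying a matched reporter. Each gets 100,000 vector genomes per cell, and dividing the total genomes by the titre gives my volume. Parallel monolayers and untreated wells complete the plate.

After 72 hours, I'll quantify positive live single cells and examine sections. If one capsid lights up the whole spheroid, we can keep our size. If the best labels monolayers and rims but misses viable cores, I'll work on penetration.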